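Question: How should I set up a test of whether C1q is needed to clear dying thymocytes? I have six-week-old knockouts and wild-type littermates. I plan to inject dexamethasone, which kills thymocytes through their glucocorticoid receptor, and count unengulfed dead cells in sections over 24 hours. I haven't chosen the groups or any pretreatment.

Best answer: You are assigning a function from one deletion, which misleads if something else the assay needs is lost too. Mutants of ATG2A meant to stop lipid transfer, for example, can also hold membranes together poorly, inflating the case for transfer.

With C1q knockouts, one candidate is an altered antibody pool. That may explain their weak response to protein A, which must first form complexes with host IgG. But this route to error requires an agent that uses antibody, and dexamethasone binds an intracellular receptor directly. Natural IgM does help clear the cells once they are dying, so check it in a pre-bleed, but there are no drug-IgG complexes to equalise.

Use the ordinary design, with no IgG pretreatment. Give each genotype drug or vehicle, score the sections blind at matched times, and compare the rise over vehicle between genotypes.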